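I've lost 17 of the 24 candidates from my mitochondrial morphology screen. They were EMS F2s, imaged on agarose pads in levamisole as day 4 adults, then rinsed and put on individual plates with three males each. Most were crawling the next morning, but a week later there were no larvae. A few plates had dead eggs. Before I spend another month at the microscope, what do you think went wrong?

Most likely the candidates were too old to breed reliably. By day 4, hermaphrodites have used nearly all their own sperm and their oocytes are deteriorating, so recovery depended on a late mating in animals already weakened by EMS. The dead eggs fit that. Some may also have carried sterile or maternal-effect lethal mutations, which are common among mitochondrial genes. Mounting damage or poor males come third, and the overnight recovery argues against levamisole being the main problem.

I would change the screen so that the imaged animal never has to breed. Single the F2s as L4s onto numbered small plates or 24-well agar plates, let them lay for two days, then move them to matching plates and image on day 4. Recover each hit from its F3s and confirm the phenotype at the same age. If that is too much handling, keep pools of five to ten mothers and rescreen singled progeny from positive pools. Keeping the F1 families separate also lets you recover sterile mutations through heterozygous siblings.

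Before restarting, spend a week testing the unmutagenized reporter strain. Cross day 1 and day 4 adults, each with and without mounting, using about 15 per group. Poor yields in both old groups implicate age, while losses only after mounting implicate handling. If even the young, unmounted animals produce no sons, suspect the males. If everything breeds well, the mutations are the likelier cause, and sibling recovery becomes essential.

When you must breed from an imaged animal, keep it on the pad for under ten minutes, let it recover for a few hours, then add five to eight young males on a small spot of food. Keep imaging times short anyway, because time under a coverslip can itself fragment mitochondria.

If you stay with day 4 mating, an early FUdR pulse can increase the yield. Give the F2s 25 µM for one day from late L4 (48 to 72 hours after egg preparation at 23°C), then wash them onto drug-free plates. Add a pulsed group to your pilot and check both progeny and morphology, since the gain is uncertain and a DNA synthesis inhibitor could affect mitochondria.

Freeze the seven survivors now, and don't discard the original F1 or F2 plates. Even starved, they may hold relatives carrying the mutations you lost.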